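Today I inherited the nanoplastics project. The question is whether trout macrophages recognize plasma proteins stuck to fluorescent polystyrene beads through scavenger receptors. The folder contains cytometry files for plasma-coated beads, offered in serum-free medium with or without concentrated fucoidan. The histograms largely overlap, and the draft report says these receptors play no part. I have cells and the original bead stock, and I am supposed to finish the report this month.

Above all, I need to see what fucoidan does to beads with no plasma on them. At saturation it can push up bare polymersome uptake in serum-free mouse RAW 264.7 cells. A similar push here could offset blockade and produce those overlapping histograms.

I cannot assume that it carries over to fish. Bare polystyrene may also bind scavenger receptors directly, in which case fucoidan could lower its uptake.

So I will wash the cells, leave out serum, and run stock and coated beads with vehicle and increasing fucoidan, up to saturation. After removing matched cell-only background, I will take the fucoidan-to-vehicle ratio of medians for each bead type in each fish. The statistical test is the interaction of coating and treatment on log fluorescence.

If stock beads rise while coated beads stay level, the draft may have missed blockade. A coated fall against that rise would support protein recognition, whereas matching rises would not. I will also check viability and bead charge, and I want independent confirmation before naming any receptor.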